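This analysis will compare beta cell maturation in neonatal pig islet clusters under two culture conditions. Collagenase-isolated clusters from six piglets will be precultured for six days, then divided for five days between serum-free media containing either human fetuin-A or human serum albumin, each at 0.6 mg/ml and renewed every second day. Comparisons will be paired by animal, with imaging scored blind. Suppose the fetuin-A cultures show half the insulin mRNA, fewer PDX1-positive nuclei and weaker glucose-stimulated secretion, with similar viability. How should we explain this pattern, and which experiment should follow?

Let's put the amounts side by side. At 0.6 mg/ml, we have roughly 12 µM fetuin-A and 9 µM albumin, so protein supply is comparable. Neither should run out in two days, and penetration into small clusters should take minutes to hours, against five days of exposure.

Could fetuin-A simply remove calcium? A few sites per molecule would bind at most tens of micromolar, against roughly 0.3 to 2 mM in medium, which is unlikely to explain lower insulin mRNA and PDX1. Growth factors are different, since they act at picomolar to low nanomolar levels. Fetuin-A is in vast excess and can antagonise TGF-β family ligands, giving us a plausible mechanism.

Could we just have fewer beta cells? Similar viability argues against major killing, but these clusters contain many precursors, so reduced differentiation or proliferation could contribute. Beta cell counts and the stimulated-to-basal secretion ratio would separate number from function.

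Our likeliest reading is that fetuin-A restrains beta cell differentiation and functional maturation relative to albumin. Next we should measure SMAD2/3 phosphorylation and nuclear localisation, ask whether a TGF-β receptor inhibitor mimics the effect in albumin cultures, and attempt rescue with excess TGF-β or downstream activation. We should include a washout arm, with the same readouts, to learn whether maturation resumes.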